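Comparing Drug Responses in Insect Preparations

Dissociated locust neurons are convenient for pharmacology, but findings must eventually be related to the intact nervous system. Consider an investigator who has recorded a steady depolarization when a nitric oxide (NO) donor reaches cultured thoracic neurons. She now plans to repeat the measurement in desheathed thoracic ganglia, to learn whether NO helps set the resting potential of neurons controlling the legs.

Adding donor alone cannot settle this question. Locust ganglia contain NO-producing cells, and continuous release could already be driving the response to its ceiling. A neuron strongly influenced by NO would then appear insensitive, a condition called occlusion.

The essential test is to withdraw the tissue's supply and repeat the dose. Treat one set of ganglia with NO synthase inhibitors and another with vehicle for equal times. A starting recipe is 1 mM L-NAME with 100 µM 7-nitroindazole for one to two hours. It has only limited support, from snails, so adjust the duration until any recovery plateaus.

Give both sets the concentration used in culture. At fixed times, calculate the interspike potential minus its pre-donor value. A larger response after inhibition, approaching that of dissociated cells, supports occlusion. Both the inhibitors and an NO scavenger should also lower the resting potential.

Without recovery, consider incomplete inhibition, poor penetration, opposing synapses or culture artifacts. Occlusion is less likely where release is weak or intermittent, or where perfusion washes NO away.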